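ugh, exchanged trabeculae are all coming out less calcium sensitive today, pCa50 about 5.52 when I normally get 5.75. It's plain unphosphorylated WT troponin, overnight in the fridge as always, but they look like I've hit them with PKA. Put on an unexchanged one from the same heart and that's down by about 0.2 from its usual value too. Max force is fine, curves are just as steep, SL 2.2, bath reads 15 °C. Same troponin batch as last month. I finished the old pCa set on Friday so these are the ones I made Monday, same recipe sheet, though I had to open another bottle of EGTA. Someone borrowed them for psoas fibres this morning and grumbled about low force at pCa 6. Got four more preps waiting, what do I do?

It's almost certainly Monday's solutions, since the unexchanged trabecula and the psoas fibres are off too. Keep your four preps in relaxing solution on ice with DTT and protease inhibitors. They should hold until tomorrow.

- The new EGTA is likeliest. Purity and water content vary between bottles, and a few percent more EGTA relative to calcium can give this shift.
- The pH could be high. An error of just 0.1 lowers free calcium by about 0.2 pCa units.
- A calcium stock or weighing error would look similar.

Check pH first, at 15 °C with a freshly calibrated meter, and correct it if needed. If it's right, remake the relaxing and activating stocks with the old EGTA lot if anyone has some. Otherwise, titrate the new EGTA against a calcium standard and correct the recipe. Confirm with the unexchanged trabecula before using an exchanged one.

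Flag today's curves and don't pool them or simply add 0.2. Tell the psoas person, and save some of each good set to check the next against.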